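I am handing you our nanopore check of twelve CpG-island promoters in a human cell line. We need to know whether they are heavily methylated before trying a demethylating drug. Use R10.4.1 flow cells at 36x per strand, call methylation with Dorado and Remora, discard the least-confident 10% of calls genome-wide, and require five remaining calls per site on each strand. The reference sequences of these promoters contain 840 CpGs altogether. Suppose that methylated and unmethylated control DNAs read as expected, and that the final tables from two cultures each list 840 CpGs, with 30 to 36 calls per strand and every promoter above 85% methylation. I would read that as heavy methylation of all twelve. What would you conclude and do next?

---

My first concern is the confidence filter. A threshold set across the genome need not remove 10% everywhere, and closely spaced CpGs can give ambiguous signals. If it preferentially discarded unmethylated calls in these islands, sites could fall below the five-call minimum and vanish, leaving a misleadingly methylated remainder.

But the reference contains 840 CpGs, and both tables list 840. No site has vanished, and at 30 or more calls per strand none came near the cutoff. Could selective loss within sites still do it? Taking 36 as the starting depth, the worst case keeps 30 calls, of which 85% are methylated, and loses six that were all unmethylated. That gives about 71% methylation, which is still heavy. The counts are tighter than I would expect from raw shotgun coverage, so I take depth to have been levelled to 36. If it was not, my bound is approximate, but there is still no sign of the depleted sites that severe filtering would leave.

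Next I wonder whether the caller simply overcalls methylation. The unmethylated control argues directly against that, and the methylated control shows that it recognises the other state. Agreement between cultures would not exclude a shared technical bias, but it does make a peculiar flask unlikely. Hydroxymethylcytosine could contribute, although I know as background that it is generally scarce in cultured lines, far too scarce to plausibly explain this signal.

Could the averages conceal an unmethylated allele? One open copy out of two, three or four would pull a promoter down towards 50%, 67% or 75%, below what is reported. A small subpopulation or a few open sites could remain without changing the description. Whether methylation actually silences these genes is a separate question, which the drug experiment will begin to address.

I am confident that all twelve promoters are heavily methylated, and I see no reason for another validation assay. I would go ahead with the demethylating drug, using these tables as the baseline.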